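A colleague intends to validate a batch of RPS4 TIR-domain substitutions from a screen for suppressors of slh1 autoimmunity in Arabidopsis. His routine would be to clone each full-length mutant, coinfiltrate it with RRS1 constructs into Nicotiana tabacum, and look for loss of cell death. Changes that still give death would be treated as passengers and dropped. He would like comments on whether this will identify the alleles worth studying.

The plan should catch most suppressor alleles, but it can miss roughly a third of the TIR substitutions. A38V and L101F show how. Plants carrying them are much less stunted than unsuppressed slh1, and both changes abolish tobacco death triggered by the isolated TIR domain. Nevertheless, both support death in full-length RPS4 with RRS1, and neither appreciably alters accumulation. His rule would discard them. The reason for the disagreement is unsettled, so he should not count on a lower dose to expose them.

I would revise the plan as follows.

1. Build every substitution into RPS4 residues 1–250 with a GFP tag. Infiltrate it without partner or effector, beside the wild-type fragment. This is the addition that matters most, because it flags the missed candidates along with the rest.
2. Coexpress each full-length mutant with RRS1-SLH1, and separately with RRS1-R plus AvrRps4 or PopP2. Include wild-type RPS4 for comparison.
3. Add a known neutral substitution if one is available, since the fragment might react to changes that the plant tolerates. If this control also fails, do not classify variants on the fragment alone.
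4. Immunoblot both formats at two days to exclude poor accumulation, and score death at three days.
5. Record normal accumulation with failure only in the fragment as lost autoactivity of the isolated domain. That result does not prove that the intact receptor is impaired or that the change causes suppression.
6. To establish cause, cross the suppressor line to rrs1-1 and to rrs1-1 rps4-21, and grow the F1 plants at 21°C. Stunted progeny with high PR1 expression from the first cross, together with suppressed progeny from the second, show that the RPS4 mutation is responsible.

He should order the fragment constructs with the full-length ones and drop no TIR candidate until both have been scored.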